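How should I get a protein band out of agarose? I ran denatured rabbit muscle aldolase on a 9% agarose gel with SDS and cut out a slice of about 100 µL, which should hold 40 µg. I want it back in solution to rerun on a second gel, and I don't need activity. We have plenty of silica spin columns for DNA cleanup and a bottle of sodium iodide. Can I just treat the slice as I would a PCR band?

Use those columns, but add fresh DTT or β-mercaptoethanol to about 1% before you heat the slice. With the plain DNA procedure, most of the protein appears to bind and then refuse to elute. The likely explanation, though unproven, is that oxidation during heating crosslinks it into aggregates. Even 2% DTT in the eluent won't make up for leaving it out of the melt.

1. Add 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl to your slice, giving 5 M and 1 M. This binds protein better than guanidine buffers do.
2. Check the final agarose concentration. Yours is 9% divided by 15, or 0.6%, which works well. Recovery drops above 0.8%.
3. Add the reductant now. For your 1.5 mL, that is about 15 mg of DTT or 15 µL of β-mercaptoethanol.
4. Adjust the pH to just below 5. This modestly helps proteins under about 25 kDa, so it matters less for aldolase.
5. Heat only until the gel dissolves, then spin the liquid through the column in portions.
6. Rinse with absolute ethanol. Water and 70% ethanol wash protein off.
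7. Elute with 0.1% SDS in 20 mM Tris, pH 8. Water or Tris alone will fail after that rinse.

You can reasonably hope for about three quarters of the protein back. The evidence for how much the reductant helps is limited, so process a known amount with and without it. Run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein in the flow-through calls for more salt or a lower pH. Protein absent from every fraction is probably still on the silica, so check that your reductant was fresh and that the eluent contained SDS.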